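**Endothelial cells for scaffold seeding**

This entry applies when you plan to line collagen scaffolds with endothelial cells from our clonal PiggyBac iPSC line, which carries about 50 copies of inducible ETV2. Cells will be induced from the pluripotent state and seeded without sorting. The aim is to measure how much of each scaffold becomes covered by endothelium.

1. Compare day 3 CD31+CD144+ purity and yield in plain DMEM/F12 and your usual medium. Richer media leave more non-endothelial cells in such clones, but not every lab finds this.
2. Keep insulin out of the plain medium, because it reduces purity.
3. If plain medium is purer with adequate yield, induce near-confluent production cultures in it for three days with 1 µg/mL doxycycline. Otherwise, retain your usual medium.
4. Accept the cell loss, since expansion restores numbers. Replate on collagen IV in hECSR endothelial medium, then seed the scaffolds.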